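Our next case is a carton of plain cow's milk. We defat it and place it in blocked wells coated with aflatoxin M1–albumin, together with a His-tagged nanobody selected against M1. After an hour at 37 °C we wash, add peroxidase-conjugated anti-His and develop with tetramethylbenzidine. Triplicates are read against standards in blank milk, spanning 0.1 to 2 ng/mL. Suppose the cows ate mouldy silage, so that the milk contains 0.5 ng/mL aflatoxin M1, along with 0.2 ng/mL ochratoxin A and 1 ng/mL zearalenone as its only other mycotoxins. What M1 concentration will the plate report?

We expect the plate to report about 0.5 ng/mL. Free M1 competes with the coating for the nanobody, so we read the loss of colour against our standards. The sample lies well within their range, and preparing them in blank milk accounts for matrix effects.

Might we count the other toxins as M1? They would have to fit the same binding site. A close relative such as aflatoxin B1 or M2 could, but this milk contains none. Ochratoxin A and zearalenone have quite different structures, and even a generous 1% cross-reactivity for both would add only about 0.01 ng/mL. That is within ordinary replicate scatter, so we take the reading as M1.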